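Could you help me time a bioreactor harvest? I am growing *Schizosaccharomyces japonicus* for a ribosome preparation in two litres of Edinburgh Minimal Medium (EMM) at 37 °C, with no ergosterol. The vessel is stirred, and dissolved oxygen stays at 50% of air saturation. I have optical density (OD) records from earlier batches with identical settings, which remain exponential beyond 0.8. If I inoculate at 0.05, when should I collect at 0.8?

You can schedule this directly from your existing records.

The medium would need checking if you were excluding oxygen. This yeast can grow anaerobically without added sterols, even at about its aerobic rate in EMM at 37 °C, but success in EMM varies among laboratories for reasons still unknown. For such a run, you would test EMM in your own equipment after an anaerobic passage in the same medium.

Your dissolved oxygen is at half of air saturation, so the cells are aerobic. Carry on with your current EMM.

Take the blank-corrected readings from each previous batch and fit ln(OD) against hours over the exponential interval. Call the slope μ. Estimate the lag from where that line meets the starting ln(OD).

Your harvest time is lag + ln(0.8/0.05)/μ, which is the lag plus four doublings. Calculate it for each batch to get a realistic window.

Prepare the inoculum as before so that the lag is comparable. Begin sampling about one doubling ahead of the earliest estimate, and collect when the measured OD reaches 0.8.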